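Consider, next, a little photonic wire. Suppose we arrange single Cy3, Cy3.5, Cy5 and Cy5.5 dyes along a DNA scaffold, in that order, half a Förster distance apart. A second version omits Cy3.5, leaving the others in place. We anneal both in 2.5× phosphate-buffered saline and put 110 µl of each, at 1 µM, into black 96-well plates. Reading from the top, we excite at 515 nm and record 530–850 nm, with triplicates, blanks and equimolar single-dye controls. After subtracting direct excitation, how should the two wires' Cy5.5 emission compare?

At half a Förster distance, each neighbouring transfer is ideally about 98% efficient. Removing Cy3.5 leaves Cy3 to reach Cy5 across two spacings, roughly 5.5–6 nm. That is comparable to the Cy3–Cy5 Förster distance of roughly 5–5.5 nm, and the pair has useful spectral overlap, so about a third to a half of the excitations should still cross. The final Cy5 to Cy5.5 step is the same in both wires.

One concern is whether fluorescence remains proportional to dye at 1 µM. Your 110 µl gives a depth of roughly 3 mm, so even a dye with an extinction coefficient of 250,000 per molar per centimetre has a peak absorbance of only about 0.08, and absorbance at 515 nm is lower. Attenuation should be around ten percent or less and largely shared by the two wires, far too little to erase a twofold difference. Separate wires lie roughly 100 nm apart, so transfer between them is negligible.

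Cy3.5 also absorbs some 515 nm light and passes that energy onward, which subtracting its single-dye emission does not remove. This adds modestly to the complete wire's advantage without changing the ordering.

You should see clearly stronger sensitised Cy5.5 emission from the complete wire, by roughly two- to threefold, with the exact ratio depending on dye orientation and assembly. The wire lacking Cy3.5 should still give a readily measurable Cy5.5 signal through direct Cy3 to Cy5 transfer, along with more residual Cy3 emission.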